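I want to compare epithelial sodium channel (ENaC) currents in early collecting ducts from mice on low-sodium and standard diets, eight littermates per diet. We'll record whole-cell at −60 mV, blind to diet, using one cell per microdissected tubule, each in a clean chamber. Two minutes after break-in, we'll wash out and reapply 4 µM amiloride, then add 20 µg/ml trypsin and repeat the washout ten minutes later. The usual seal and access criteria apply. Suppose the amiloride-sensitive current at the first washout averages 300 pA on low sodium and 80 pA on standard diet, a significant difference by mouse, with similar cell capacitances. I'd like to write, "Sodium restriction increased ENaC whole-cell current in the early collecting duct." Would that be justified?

The claim rests on the current that appears when amiloride is first removed, so what matters is whether anything between the mouse and that reading could create a false difference of 220 pA.

During dissection and after break-in, channels could be retrieved, run down or be activated by proteases. Both groups are recorded blind at the same early time, which limits dialysis and unequal handling. Trypsin could activate previously silent channels, but it is added after the relevant measurement, and a new tubule in a clean chamber prevents carryover. Whatever happens during the following ten minutes cannot alter the first washout.

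The current must next be attributed to ENaC. With a half-blocking concentration near 0.1 µM, 4 µM amiloride blocks about 98% of it, leaving little hidden in the baseline. Seal leak and amiloride-insensitive conductances subtract out, while sodium–hydrogen exchange carries no current. Reapplying the blocker distinguishes reversible channel current from drift. Incomplete washout would underestimate both groups by a similar fraction under the same perfusion.

Sodium entering the cell could accumulate, reducing the driving force and promoting feedback inhibition. Some voltage is also lost across the access resistance: an illustrative 10 MΩ costs 3 mV at 300 pA and 0.8 mV at 80 pA. Both effects reduce the larger current more, so they would shrink the difference rather than produce it.

Finally, the currents become group averages. Larger cells could carry more current, but similar capacitances exclude size as the explanation for a 3.75-fold difference. Testing by mouse avoids counting cells from one animal as independent, and littermates limit genetic and rearing differences.

The increase could reflect more surface channels, a higher open probability or both. The proposed sentence does not choose among these, nor does it claim a rate of sodium transport in the living animal. It names the quantity actually measured.

Given those results, “Sodium restriction increased ENaC whole-cell current in the early collecting duct” is justified as written.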